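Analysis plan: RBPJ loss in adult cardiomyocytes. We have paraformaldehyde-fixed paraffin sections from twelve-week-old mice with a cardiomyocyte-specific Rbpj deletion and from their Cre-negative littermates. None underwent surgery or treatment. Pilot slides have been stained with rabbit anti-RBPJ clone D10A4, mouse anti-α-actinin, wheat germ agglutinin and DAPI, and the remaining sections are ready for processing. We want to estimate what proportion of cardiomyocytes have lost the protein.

The central step is to count RBPJ-positive cardiomyocyte nuclei in both genotypes and express the knockout fraction relative to the control fraction. This requires a stain that detects the protein in resting controls.

That requirement can fail with clone T6709, whose tissue staining tracks Notch activation. It leaves unstressed adult heart nearly blank although RBPJ is present, so controls resemble knockouts. Our antibody is D10A4, which detects total RBPJ. The ordinary comparison is therefore appropriate, and we will proceed as follows.

1. We will perform heat retrieval at pH 9, block in 5% BSA and incubate with both primary antibodies overnight at 4°C. D10A4 will start at 1:300, with titration toward 1:2,000 if we amplify.
2. We will apply fluorescent secondaries for one hour at room temperature and add wheat germ agglutinin and DAPI.
3. We will adopt the condition that best separates control from knockout cardiomyocyte nuclei, then hold staining and imaging settings constant.
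4. A scorer unaware of genotype will assign nuclei using α-actinin and cell outlines and record the positive fraction for each mouse.
5. We will report protein loss as 1 − (positive fraction in knockouts ÷ positive fraction in controls). The denominator allows for nuclei that the stain misses even when the gene is intact.

A batch will be accepted if controls show clear nuclear and faint cytoplasmic signal and non-myocytes remain positive in the knockouts. Experience with these antibodies varies between laboratories, and the supporting evidence is qualitative and mostly chromogenic, so the analyst should confirm both criteria on our fluorescent pilot slides. Once they are met, the reduction in positive cardiomyocyte nuclei will be read as loss of RBPJ protein.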